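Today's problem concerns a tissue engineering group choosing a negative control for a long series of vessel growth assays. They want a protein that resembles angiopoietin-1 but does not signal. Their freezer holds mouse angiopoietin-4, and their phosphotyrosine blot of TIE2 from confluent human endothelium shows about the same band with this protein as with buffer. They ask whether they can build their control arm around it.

A blot averages all the TIE2 in a cell, whereas a weak angiopoietin may switch on only a little of it, where neighboring cells touch. That response can vanish into the average. Mouse angiopoietin-4 can behave just this way, so their control might itself signal and distort every later comparison.

Before committing, they should measure at the contacts. They expose confluent cells for an hour to several doses, beginning at a few hundred ng/mL, alongside buffer, angiopoietin-1 and angiopoietin-2. After fixation, they stain for total TIE2 and its phosphorylated Tyr992, then photograph everything at the same unsaturated settings. They trace several hundred random contacts per condition without seeing the phospho image.

Now comes the step to remember. Inside each trace, they subtract background and divide phosphorylated by total receptor, which distinguishes signaling from mere gathering. If that ratio consistently beats buffer over three or more independent experiments, they need another negative control.

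This approach rests on a few ligands in cells overexpressing TIE2, so they should also look for TIE2-dependent lumen enlargement in spheroids of their own cells.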